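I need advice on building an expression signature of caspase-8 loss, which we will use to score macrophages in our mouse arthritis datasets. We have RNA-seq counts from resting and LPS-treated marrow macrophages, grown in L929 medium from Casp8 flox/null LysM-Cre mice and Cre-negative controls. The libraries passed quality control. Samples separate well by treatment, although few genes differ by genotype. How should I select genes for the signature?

Hold off on selecting genes, because you may have sequenced cells that retained caspase-8. In flox/null marrow, one excision may be fatal to immature progenitors, leaving unrecombined cells to fill the dish.

Immunoblot any saved lysate. If the protein persists, rebuild the dataset from flox/flox LysM-Cre marrow raised in 100 ng/mL recombinant M-CSF. Skip necroptosis blockade, which can be unnecessary here and could flatten your signature.

Reports conflict and early progenitor death is only a hypothesis, so establish adequate yield and deletion, by PCR and blot, before resequencing. Then rank genes against littermate controls.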